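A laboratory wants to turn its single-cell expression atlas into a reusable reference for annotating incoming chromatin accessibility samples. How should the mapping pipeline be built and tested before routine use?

Build a frozen, versioned reference and map each sample onto it independently. I'd use Seurat bridge integration with a good multiome dataset from the same tissue, because it links expression and accessibility through direct measurements.

1. Curate hierarchical labels, remove doublets, and downsample dominant types.
2. Obtain a bridge covering every expected type, ideally with at least 50 to 100 nuclei each. Without one, train scGLUE without labels, then fit a nearest neighbor classifier to the RNA embedding. Adding an RNA label loss to GLUE tends to lower ATAC accuracy, so adopt it only if it wins on your held-out donors.
3. Freeze the genome build, annotation, peaks, transformations and software. Count incoming fragments against those peaks after standard QC.
4. Test on at least three held-out multiome donors, mapping only their ATAC and comparing with independently curated RNA labels. Report precision and recall per type, with gene activity and CCA transfer as a baseline.
5. Downsample fragments to find the minimum usable depth, skew cell proportions, and remove a reference type to see whether it gets confidently mislabeled.
6. Set score thresholds for a target such as 90 percent precision and confirm them on separate samples. Below threshold, return the parent label or unknown.

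In routine use, report marker coverage and the unassigned fraction for each sample. Rerun the benchmark whenever the atlas, chemistry or software changes.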